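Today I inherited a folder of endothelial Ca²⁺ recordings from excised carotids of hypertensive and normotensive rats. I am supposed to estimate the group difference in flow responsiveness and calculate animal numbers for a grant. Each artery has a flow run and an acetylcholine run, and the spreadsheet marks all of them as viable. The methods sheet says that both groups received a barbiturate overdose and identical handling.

My sample size will be meaningless if these arteries had already lost their flow response at euthanasia. Pentoject can cause almost complete loss that persists after washing, although Euthatal, also pentobarbital, seems not to. The viability column cannot settle this, since acetylcholine remains effective. Identical handling could have flattened both groups, shrinking the difference and distorting the variance.

Before calculating anything, I will trace each rat's drug to its brand, manufacturer, batch and excipients. Then I will tabulate the percentage of cells responding to each stimulus. At around 2–2.5 dyn/cm², normotensive controls should approach full participation. If they respond only to acetylcholine and the perfusion records are sound, I will withhold the estimate and request a pilot using CO₂. Rescaling cannot recover missing responses.

The grant will specify CO₂, with a few animals budgeted for comparing flow responses against it should any barbiturate be required. The evidence for this drug effect comes from one laboratory, so I will call it a suspected cause until we have checked our own product.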